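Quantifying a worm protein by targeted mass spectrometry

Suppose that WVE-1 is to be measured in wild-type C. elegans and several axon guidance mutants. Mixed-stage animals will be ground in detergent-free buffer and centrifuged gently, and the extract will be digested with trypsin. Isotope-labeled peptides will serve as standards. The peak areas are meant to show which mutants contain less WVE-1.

A mass spectrometer can only measure protein that reaches the digest. In such homogenates, a spin as mild as 1,000 rpm for ten minutes removes much of the WVE-1, and the amount varies with genotype. An unc-40 null can lose over half, more than double the wild-type share, so equal totals can read as a roughly twofold drop. Peptide standards added afterward cannot correct for this.

Reserve some well-mixed homogenate before centrifuging. Spin the rest, and bring the pellet up to the volume of its supernatant. Solubilize equal volumes of all three samples in SDS, process them through the same detergent-removal and digestion procedure, and quantify WVE-1 and a soluble reference protein.

Confirm that the pellet signal, P, and the supernatant signal, S, add up to the equivalent starting material. The fraction removed by the spin is P/(P + S). A mutant can have both a larger pelleted fraction and a smaller total, so keep the two quantities separate. Call a mutant depleted only when its uncleared digest contains less WVE-1 per amount of worm material.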